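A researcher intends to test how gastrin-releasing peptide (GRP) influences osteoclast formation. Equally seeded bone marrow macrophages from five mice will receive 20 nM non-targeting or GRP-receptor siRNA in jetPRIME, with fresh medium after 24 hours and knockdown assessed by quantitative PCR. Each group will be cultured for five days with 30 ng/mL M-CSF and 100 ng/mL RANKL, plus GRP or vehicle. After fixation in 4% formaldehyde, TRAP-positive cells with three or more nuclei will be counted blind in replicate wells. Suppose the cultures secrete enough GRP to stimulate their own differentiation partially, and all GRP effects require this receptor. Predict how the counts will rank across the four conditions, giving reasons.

Your count starts with the macrophages that survive transfection, so the first question is whether some are lost before they can differentiate. jetPRIME and siRNA can stress these cells, and fewer precursors means less fusion. However, all four groups receive the same reagent and siRNA dose, with fresh medium at 24 hours, so this loss should be shared. To change the ranking, the receptor siRNA would need substantial toxicity of its own, which is possible but unlikely at 20 nM. A nuclear count before fusion begins would reveal it.

Next, follow the GRP. Secreted peptide acts on the cells even in vehicle wells, so those are already partly stimulated. Because that stimulation is only partial, added GRP has room to do more. Knockdown removes the route for both sources, although residual receptor protein, or recovery as the siRNA is diluted over five days, could let some signal through. That would narrow the differences, but it would take largely failed knockdown to erase them. Measuring the transcript late as well as early would help you judge this.

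Finally, precursors become TRAP-positive and fuse, and those with only one or two nuclei are left out of your count. With strong RANKL stimulation, osteoclasts can also merge into a few giant cells, so extra differentiation need not add countable cells. Reversing the order would take extensive merging, which would be obvious in the wells, and five days is an ordinary endpoint for these conditions.

You should expect the highest count with non-targeting siRNA plus GRP, followed by non-targeting siRNA plus vehicle, with the two receptor-knockdown groups lowest and about equal. Knockdown falls below the vehicle control because it removes the cultures' own GRP stimulation, and added GRP cannot rescue it, apart from a small rise through any remaining receptor. Both knockdown groups should still form osteoclasts, since M-CSF and RANKL signalling remain intact.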